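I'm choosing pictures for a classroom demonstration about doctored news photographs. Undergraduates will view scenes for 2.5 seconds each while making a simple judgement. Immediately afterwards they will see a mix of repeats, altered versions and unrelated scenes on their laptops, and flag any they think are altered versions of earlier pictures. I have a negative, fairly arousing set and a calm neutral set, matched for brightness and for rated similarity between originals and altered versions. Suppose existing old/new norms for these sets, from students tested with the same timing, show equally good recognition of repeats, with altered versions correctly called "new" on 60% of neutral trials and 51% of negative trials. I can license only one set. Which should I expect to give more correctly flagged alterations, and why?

The sets are matched for brightness and rated similarity, and the norms used students and the same timing, so neither picture quality nor exposure explains the gap. At face value, 60% against 51% favours the neutral set.

Those figures come from an old/new test, though, where "new" is correct for an altered picture whatever the reason. A student may remember the original and spot the change, or may simply fail to connect the picture with anything seen earlier. In the demonstration only the first student scores, because the second treats it as an unrelated scene. Flagging needs both a link to the original and a sense that something differs.

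The "old" responses are mixed too. A student who recognises the scene but feels that it is slightly off may well say "old" when given only two choices. Asked explicitly to look for altered versions, that student has a reason to flag it. The norms can therefore count future misses as successes and future successes as errors.

Equal recognition of repeats is the strongest argument for trusting the norms, since it suggests that neutral pictures are not simply forgotten more often. But an exact repeat supplies every possible cue, and it can be recognised equally well in both sets while an altered version brings its original to mind more readily in one. Arousing scenes tend to attract attention and leave a memorable central event, which should help that link survive alteration. This would itself produce fewer "new" responses to negative pictures.

Arousal might also cost peripheral detail, which would hurt if the edits were mostly in the background, but nothing says that they are. The test is immediate, so overnight consolidation is irrelevant, and a brief viewing should favour scenes that capture attention quickly.

I would choose the negative set, expecting a modest advantage because its altered versions should more often be recognised as related to something seen. I am only somewhat more confident than not, since the norms do not measure this. Before paying, I would try preview pictures with the actual flagging instruction, subtracting false flags on repeats and unrelated scenes.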